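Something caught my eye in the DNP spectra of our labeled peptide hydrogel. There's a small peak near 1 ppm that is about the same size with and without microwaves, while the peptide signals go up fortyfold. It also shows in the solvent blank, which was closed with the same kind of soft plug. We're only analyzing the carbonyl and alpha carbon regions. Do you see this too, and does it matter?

That's almost certainly silicone from the soft plug, a common background signal, and it won't affect your analysis. Silicone methyl carbons appear near 1 ppm, and the plug contains no radical, so it isn't enhanced. Your blank supports that assignment.

You can keep using the same plugs, with two things in mind:

- Any spinning sidebands should be negligible beside your enhanced peptide signals. Overlaying the blank at the same spinning rate will confirm that.
- If you ever want the peak gone, use a PTFE insert, which gives essentially no signal in proton to carbon CP, though it may seal wet samples less well.

In published spectra, just label it as silicone from the rotor plug.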